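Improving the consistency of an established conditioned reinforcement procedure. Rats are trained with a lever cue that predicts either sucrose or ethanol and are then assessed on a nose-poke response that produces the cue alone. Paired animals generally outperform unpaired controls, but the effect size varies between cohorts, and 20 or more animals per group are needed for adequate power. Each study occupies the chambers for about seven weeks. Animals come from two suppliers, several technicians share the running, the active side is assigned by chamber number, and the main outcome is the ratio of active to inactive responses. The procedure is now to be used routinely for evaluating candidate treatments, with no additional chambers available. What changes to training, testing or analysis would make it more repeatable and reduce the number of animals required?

I would change the outcome measure first. Ratios are unstable when inactive counts are low: a rat making 40 active responses scores 20 with two inactive responses and 10 with four. Analyse the counts with a negative binomial mixed model, including group, hole and their interaction, with cohort as a block and a random effect for rat. Keep inactive responding visible as a check on sedation or stimulation. Reanalyse your existing cohorts and simulate power to see how many animals this saves before changing anything else.

The largest saving will probably come from testing treatments within subjects. Give vehicle and two or three doses in a balanced Latin square, with adequate washout and two reminder sessions between tests. If scores correlate at 0.5, a two-condition crossover needs roughly a quarter of the total animals of a parallel design. Pilot repeated vehicle tests first, because responding declines. For lasting treatments, or effects on acquiring the new response, keep parallel groups balanced on training performance. Include unpaired controls when validating the procedure and confirming hits, rather than in every screen.

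Use one supplier and colony, since the tendency to sign-track varies between sources and predicts how well a lever reinforces. Stratify allocation by sign-tracking score rather than discarding goal-trackers, which wastes training places. Counterbalance active side within each group and across chambers, and keep each rat with one blinded technician who runs all conditions at consistent times.

Food cues commonly work in one test, but with ethanol the preference may appear only in some later sessions, and only in sign-trackers. This varies between labs, so check it over about four daily tests, with session in the model, before fixing your treatment days. Brief habituation to the inert holes may reduce exploration, but doesn't ensure a first-test effect.

Fix test length and cue duration, for example at 30 minutes and 3 seconds. Calibrate pumps weekly, confirm rewards are consumed, and track each cohort's vehicle response to catch drift.

To free chambers, screen with sucrose, which usually needs only one to two weeks of conditioning, and reserve ethanol for confirmation or alcohol-specific candidates. Run home-cage ethanol exposure while the preceding cohort occupies the chambers.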